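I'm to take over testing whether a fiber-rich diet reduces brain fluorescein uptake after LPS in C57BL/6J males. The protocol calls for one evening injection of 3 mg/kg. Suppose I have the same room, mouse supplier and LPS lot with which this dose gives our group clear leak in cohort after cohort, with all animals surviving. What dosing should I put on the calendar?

I would reconsider the schedule if one injection left me stuck between faint leak at 3 mg/kg and deaths at 5 mg/kg. Two intraperitoneal doses of 2 mg/kg on successive evenings produce leak, seemingly with little mortality, though labs get differing results and I'd have to pilot that against one dose.

Here, however, one injection already gives reproducible leak that the mice survive, under the very conditions I'll use. That is all the diet comparison needs. I'll book the usual 3 mg/kg evening injection, with PBS controls on each diet.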